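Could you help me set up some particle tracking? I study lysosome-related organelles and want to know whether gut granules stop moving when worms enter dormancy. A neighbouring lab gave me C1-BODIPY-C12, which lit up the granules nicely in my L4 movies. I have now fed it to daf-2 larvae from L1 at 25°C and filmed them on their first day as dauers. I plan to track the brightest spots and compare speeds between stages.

Establish what you are tracking first. That dye favours gut granules in L4s, but in newly formed daf-2 dauers the bright spots are mainly lipid droplets, so you would probably be comparing different organelles.

Film daf-2; glo-4 dauers, which lack gut granules, matching age, labelling and acquisition settings. If the pattern is still there, granules contribute little, and you need an independent granule marker, checked at both stages, for your speed comparison. If the spots are gone, they were probably granules and your tracking can proceed.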